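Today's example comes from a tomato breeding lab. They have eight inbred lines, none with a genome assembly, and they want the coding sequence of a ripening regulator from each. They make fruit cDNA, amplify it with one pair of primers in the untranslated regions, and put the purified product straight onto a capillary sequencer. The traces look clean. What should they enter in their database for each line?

They should enter nothing yet, because a trace shows whichever transcript amplified best. Even an inbred line can carry duplicated first exons that splice onto the same downstream exons. If their 5′ untranslated regions differ, your forward primer can make the scarcer transcript dominate, and every repeat will agree. So, from the start, amplify every line in separate reactions with two non-overlapping forward primers, one near the start codon and one farther upstream. If the traces disagree or show mixed peaks, clone the products, sequence the genomic locus with its upstream region, and assign each form to its copy.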